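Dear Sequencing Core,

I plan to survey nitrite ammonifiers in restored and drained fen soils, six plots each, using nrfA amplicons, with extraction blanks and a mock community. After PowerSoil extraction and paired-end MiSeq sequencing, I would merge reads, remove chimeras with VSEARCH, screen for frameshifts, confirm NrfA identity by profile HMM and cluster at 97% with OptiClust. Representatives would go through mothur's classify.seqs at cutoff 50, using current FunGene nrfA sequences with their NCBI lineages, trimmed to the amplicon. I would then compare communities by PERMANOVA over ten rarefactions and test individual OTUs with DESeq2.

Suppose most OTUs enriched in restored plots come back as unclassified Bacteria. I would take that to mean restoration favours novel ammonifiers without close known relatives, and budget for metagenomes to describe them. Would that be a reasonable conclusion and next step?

An unclassified label can arise in several ways, and only some involve novelty. Chimeras, frameshifts and amplification of unrelated cytochromes could all produce unassignable sequences, but the chimera filter, frameshift screen and profile HMM address these. Extraction blanks should expose reagent contamination. The cutoff of 50 is permissive, so excessive stringency is also an unlikely explanation.

The classifier deserves closer attention. It was designed for 16S rRNA, where references have curated lineages and sequence similarity broadly follows ancestry. It reports how consistently subsets of short nucleotide words support a taxon, without reporting distance to the nearest reference. FunGene collections draw on public submissions, which can include environmental clones labelled only as uncultured bacteria. Unless these are removed, a fen OTU could match one almost perfectly and inherit a lineage that is empty below domain level. Such clones could also outcompete named relatives.

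The gene adds further ambiguity. Horizontal transfer can place similar nrfA sequences in different phyla, splitting bootstrap support, while synonymous substitutions erode nucleotide matches between closely related proteins. A mock community of cultured organisms could classify perfectly without revealing either problem. Nor would the enrichment settle matters, because restoration could favour one familiar but poorly labelled clade represented by many OTUs. The PERMANOVA and DESeq2 results would remain usable, since neither depends on taxonomic names.

The risk of mistaking missing annotation for novelty is therefore substantial, and it is fairly certain that these labels alone cannot support the conclusion. Keep the survey, but add one check before budgeting for metagenomes: compare the translated enriched OTUs directly with NrfA from isolates, assembled genomes and environmental clones, recording identity and coverage alongside placement in a protein tree. Close matches to identified organisms would undermine the claim, while matches only to clones would indicate previously detected but undescribed lineages. Sequences distant from all of these would give reasonable grounds for metagenomes, although the novelty of their hosts would still need establishing.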